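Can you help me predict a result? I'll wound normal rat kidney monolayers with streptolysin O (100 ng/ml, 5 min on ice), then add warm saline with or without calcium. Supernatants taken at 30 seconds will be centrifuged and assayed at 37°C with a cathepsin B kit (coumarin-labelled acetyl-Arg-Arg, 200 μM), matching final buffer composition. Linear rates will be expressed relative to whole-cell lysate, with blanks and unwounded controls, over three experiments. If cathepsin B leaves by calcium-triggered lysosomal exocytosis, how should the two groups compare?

Let's start with what happens in the dish. Toxin binds on ice and forms pores on warming. With calcium outside, influx triggers lysosome fusion within seconds, so 30 seconds is a sensible sampling time. Without calcium, we still get pores, but the lysosomes should largely keep their contents.

Now we ask what else differs between the supernatants. Calcium-free cells cannot reseal, so they may leak more cytosol, and that error would not cancel. Could leaked proteases cleave our substrate? To hide the result, they would have to rival the secreted cathepsin B. The acetyl group blocks aminopeptidases, Arg-Arg strongly favours cathepsin B over its common relatives, and both groups have had only 30 seconds to leak. Matching the final buffers also removes any direct calcium advantage in the assay. We should therefore expect modest background, and loss of signal with CA-074 would confirm the enzyme's identity.

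Cytosol also carries cystatins, which could suppress activity more in the leakier calcium-free sample. To create the whole difference, they would have to mask an equal release of enzyme there. But without calcium we have no obvious route for that release, and early leakage is heavily diluted into the saline. This could shift the size of the effect, but is unlikely to explain it.

Finally, we look at the denominator. Lysate contains detergent, inhibitors and enzymes that the supernatants largely lack, so our percentage may not be the true fraction of enzyme molecules released. Equivalent lysates scale both groups alike, however, so that error does cancel in their ratio.

We should see clearly higher cathepsin B activity in the supernatant from cells wounded with calcium, with the calcium-free group near or somewhat above the unwounded controls. Even the higher value should be a small share of total lysate activity, since only a minority of lysosomes fuse.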